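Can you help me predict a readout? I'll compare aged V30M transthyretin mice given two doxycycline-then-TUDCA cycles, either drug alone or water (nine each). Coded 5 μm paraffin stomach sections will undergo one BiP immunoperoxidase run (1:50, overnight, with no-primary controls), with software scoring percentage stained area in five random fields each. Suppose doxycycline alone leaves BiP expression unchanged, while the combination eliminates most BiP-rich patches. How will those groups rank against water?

Percentage stained area measures how much tissue exceeds a colour threshold, so it isn't proportional to the amount of BiP protein, and five fields sample a patchy stain imperfectly. Could that change the ranking? It would take either a subtle treatment effect or an error that favoured one group. Losing most BiP-rich patches is a large change in exactly what you are measuring. Your sections are coded, stained in one run and scored by software in random fields, with no-primary controls to reveal detection background. Field sampling will therefore add scatter, but with nine mice per group it is unlikely to hide a difference that large.

Expect water and doxycycline alone to be high and about equal, with the combination clearly below both. Average the five fields to give one value per mouse, and describe the result as reduced BiP-positive area, consistent with less endoplasmic reticulum stress in the stomach. Your suppositions don't fix where TUDCA alone will fall, and that group will show whether doxycycline adds anything to it.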